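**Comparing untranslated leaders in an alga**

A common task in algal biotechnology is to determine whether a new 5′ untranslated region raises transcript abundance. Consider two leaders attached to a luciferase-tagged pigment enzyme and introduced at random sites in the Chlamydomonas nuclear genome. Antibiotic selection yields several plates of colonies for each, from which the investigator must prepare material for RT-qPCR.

Resistance does not guarantee expression. Expressing clones range from under one in twenty to about four in five, and are frequently outnumbered. Their diluted transcripts may then show no construct difference, although luciferase does.

Begin by measuring reporter activity in equal samples of roughly 160 colonies per leader. Where positives are uncommon, isolate RNA from each leader's five highest confirmed expressers. Present their fold change as such, and tabulate expression frequency separately.

Because the evidence is narrow and laboratories disagree, establish locally that mRNA exceeds control background and rises with activity.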